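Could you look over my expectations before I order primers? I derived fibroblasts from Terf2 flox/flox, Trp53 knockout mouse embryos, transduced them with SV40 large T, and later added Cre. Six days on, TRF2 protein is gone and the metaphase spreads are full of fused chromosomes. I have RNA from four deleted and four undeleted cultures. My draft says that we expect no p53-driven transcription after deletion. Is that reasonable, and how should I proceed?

Yes, keep that prediction. It would be unsafe if large T were the only thing holding p53 down, because persistent telomere damage can induce p53 targets despite that inhibition. Your cells come from Trp53 knockout embryos, however, so there is no p53 to activate.

Run the ordinary quantitative PCR comparison of deleted against undeleted cultures, normalized to stable reference genes, and interpret the changes as independent of p53. That includes any rise in Cdkn1a, which has other regulators. In the draft, give the genotype as the reason for your expectation.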